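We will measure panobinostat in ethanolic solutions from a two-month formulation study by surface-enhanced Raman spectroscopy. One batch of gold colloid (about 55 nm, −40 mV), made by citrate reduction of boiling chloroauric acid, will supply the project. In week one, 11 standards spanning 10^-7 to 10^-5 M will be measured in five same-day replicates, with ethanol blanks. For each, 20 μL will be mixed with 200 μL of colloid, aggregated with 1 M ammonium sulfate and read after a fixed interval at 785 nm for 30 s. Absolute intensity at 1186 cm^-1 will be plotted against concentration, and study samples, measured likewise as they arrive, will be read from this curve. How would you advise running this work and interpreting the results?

Absolute SERS intensity depends on how much drug adsorbs and on the hot spots formed when the particles aggregate. Using one colloid batch and a fixed reading time controls some of this, but will that batch behave the same in week eight as in week one? Citrate-stabilised gold can look unchanged for months while its surface chemistry and aggregation behaviour shift enough to alter the signal appreciably. A starting potential of −40 mV does not guarantee constant enhancement, and laser power and focus can also drift.

Nothing in the plan would detect or cancel these changes. Five same-day replicates measure only that day's precision, and ethanol blanks reveal nothing about sensitivity. Because sample age and colloid age increase together, a signal loss of, say, 20% would look like drug degradation, while a gain could hide real loss.

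Store the colloid dark at 4 °C without freezing, and track its extinction spectrum. At each session, run freshly prepared standards and independent low and high controls, interspersed with the samples. Allow for curvature as the gold surface saturates, and dilute samples into the responsive range. Ideally, add an isotopically labelled internal standard with a resolvable band and calibrate on the intensity ratio. Confirm a few early and late samples by HPLC.

Read each sample against its own day's calibration, and do not interpret changes calculated from the week-one curve as changes in panobinostat concentration.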